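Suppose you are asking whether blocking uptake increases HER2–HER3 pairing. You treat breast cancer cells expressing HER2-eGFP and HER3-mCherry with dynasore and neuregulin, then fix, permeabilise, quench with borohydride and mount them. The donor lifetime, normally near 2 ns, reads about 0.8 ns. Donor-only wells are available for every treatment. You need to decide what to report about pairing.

1. What would reporting 60% FRET get wrong?

It credits everything to energy transfer. Dynasore emits green and red light, can withstand this processing, and can fill the mountant with short-lived fluorescence.

2. Will treated donor-only wells correct it?

They cannot do so reliably, because the drug's photon share changes with expression and quenching.

3. What should you do?

Interference is poorly mapped across protocols, so first image fully processed cell-free and untransfected wells, with and without drug. If drug light dominates, report FRET as unmeasurable and replace dynasore. Cross-check acceptor anisotropy using polarised donor excitation: genuine transfer lowers it, whereas immobilised dye raises it.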